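To sequence RNA from single nuclei, you first have to get them out whole. In frozen shrimp digestive gland, thawing in buffer already releases them. Add the standard detergent to help matters along, and you can destroy them, probably because nothing now stands between it and the nuclei.

Or take stopping a glutaraldehyde reaction with lysine hydrochloride. Judged by the colour that forms, a moderate dose acts faster than a huge one, probably because the huge one brings so much salt. These are unrelated mechanisms with a common shape: past a certain point, extra treatment works against you.

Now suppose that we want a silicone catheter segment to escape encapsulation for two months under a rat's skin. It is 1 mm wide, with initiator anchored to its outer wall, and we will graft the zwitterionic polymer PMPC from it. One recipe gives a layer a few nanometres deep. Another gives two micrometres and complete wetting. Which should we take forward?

The second recipe offers hundreds of times more of the helpful ingredient, and at such extremes unwanted effects can overtake the wanted one. Polymer depth is our detergent or lysine dose, and roughness could be its hidden cost. Choosing by wetting might then give us the thicker capsule. And whereas the slow quench eventually catches up, we can't count on waiting to repair this.

On poly(vinyl alcohol) gels in the mouse abdomen, micrometre PMPC can provoke much more fibrosis than no coating, probably by roughening the surface. About ten units stays smooth and can prevent encapsulation, with wetting barely changed. For silicone under rat skin, that gives us a suspicion to test.

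So start with the thin recipe, using ten parts monomer to one of sacrificial initiator. Confirm phosphorus on the wall, and check that it is no rougher than before. Then settle the choice by comparing capsules around thin-coated, thick-coated and bare segments.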